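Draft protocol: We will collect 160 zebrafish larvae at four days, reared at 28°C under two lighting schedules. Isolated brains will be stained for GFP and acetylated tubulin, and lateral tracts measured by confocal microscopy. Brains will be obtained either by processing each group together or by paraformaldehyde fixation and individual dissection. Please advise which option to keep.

Comments: The options differ in whether labour is spent per group or per animal. Work done per animal accumulates until it limits the experiment, and here it would exceed thirteen hours, at about five minutes each.

Keep the group option, but specify its fixative. Trichloroacetic acid (TCA) followed by collagenase makes larvae fall apart around intact brains, probably because tissue without cross-links digests more readily. Do not assume that paraformaldehyde can substitute. Your two markers work well after TCA, though other antigens may not, and bright-field morphology becomes indistinct. Run these steps on a small batch first.

1. Fix anesthetized larvae overnight at 4°C in 2% TCA in PBST (phosphate-buffered saline, or PBS, with 1% Triton X-100).
2. Wash several times, then rock in 1 mg/mL collagenase in PBS for 10–20 minutes.
3. Stop with PBST washes once the bodies begin separating.
4. Swirl gently in a dish and collect the brains. Shorten digestion next time if they fragment.
5. Block, stain with both antibodies, and confirm that the lateral tracts are continuous.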